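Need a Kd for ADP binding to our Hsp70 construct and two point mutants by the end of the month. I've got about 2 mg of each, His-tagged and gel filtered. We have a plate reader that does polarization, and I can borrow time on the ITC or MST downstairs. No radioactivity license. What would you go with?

I'd use ITC, which measures unlabeled ADP directly and takes about 0.3 mg per run in a small cell. Titrate 150 µM ADP into 15 µM protein at 25 °C, in matched HEPES buffer with 100 mM KCl and 5 mM MgCl2. Omit phosphate, which tightens binding. Run duplicates and an ADP into buffer blank, raising concentrations for weak mutants.

Hsp70 often retains nucleotide through gel filtration, so check A260/A280 first. Much above 0.6 suggests contamination, as does low ITC stoichiometry. Strip it with EDTA and charcoal, then dialyze into titration buffer. Your blank won't reveal leftover nucleotide, so confirm removal by extracting an aliquot of each protein with 80% methanol and checking for ATP and ADP by HPLC.

If protein runs short, use polarization. Measure each protein's affinity for about 10 nM N6-linked fluorescein ATP, then compete with ADP and fit an exact competition model. Keep MST for mutants that won't bind the probe.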